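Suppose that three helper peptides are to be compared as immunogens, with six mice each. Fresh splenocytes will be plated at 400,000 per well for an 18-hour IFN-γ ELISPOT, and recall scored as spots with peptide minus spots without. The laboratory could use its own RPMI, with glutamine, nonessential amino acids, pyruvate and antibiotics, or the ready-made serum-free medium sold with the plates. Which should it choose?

The common worry is that cells will starve in so plain a medium, but 18 hours is within the day for which it supports splenocyte recall.

More important is that the score is a difference from a supposedly resting state. A system already receiving an input has less response left to give when the experimenter supplies more. In certain hybrid mice, sound hardly weakens transmission at an auditory synapse, probably because rapid spontaneous firing has depressed it during the silence.

The no-peptide well is this assay's silence, and an ingredient of the medium could provide the unrequested activity. Proprietary serum-free medium can stimulate cells from only one immunization group, probably because that immunogen primes cells that cross-react with a component. The group would appear to have been activated in vivo, all the more convincingly beside two clean groups. If the same cells respond to peptide, its recall score could also be too low. The evidence is limited, and cannot say which immunogens will be affected.

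Choose the RPMI, with glutamine at 2 mM and nonessential amino acids at 0.1 mM, and add no serum, albumin or substitute. Use it to resuspend cells, dilute peptide to 20 µg/mL and fill wells. Before adopting the commercial medium, split each animal's cells between the two, testing all three groups with no, irrelevant and matching peptide. If background appears only in the commercial medium while recall holds in RPMI, keep every group in RPMI.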